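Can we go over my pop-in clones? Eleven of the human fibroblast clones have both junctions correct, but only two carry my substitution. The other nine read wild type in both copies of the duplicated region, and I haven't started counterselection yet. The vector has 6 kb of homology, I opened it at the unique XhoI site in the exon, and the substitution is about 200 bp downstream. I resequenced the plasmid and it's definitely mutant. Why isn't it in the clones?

Most likely the substitution was repaired away during integration because it's so close to the cut. The opened plasmid is the broken molecule, so the chromosome serves as its repair template. The ends are resected and sometimes trimmed back, and nearby differences are lost through gap filling or mismatch repair of the heteroduplex. At 200 bp you're well within that range, which explains correct junctions with wild type in both copies.

I'd go ahead with the two positives. Freeze them, confirm a single integrated vector by Southern or copy-number PCR, and sequence each repeat separately to locate the substitution. Grow them without positive selection for about a week, then counterselect several independent cultures of each so you aren't just picking siblings.

If only one repeat is mutant, retention depends on where the pop-out crossover falls, roughly in proportion to the homology on the favourable side of the substitution. Screen about 24 to 48 colonies per clone, more if that stretch is short. The other nine can only give you wild type.

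If you need more pop-ins, open the vector at a unique site 1 kb or more from the substitution, keeping substantial homology on both sides of the cut. If there isn't one, engineer it into an intron away from splice signals.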